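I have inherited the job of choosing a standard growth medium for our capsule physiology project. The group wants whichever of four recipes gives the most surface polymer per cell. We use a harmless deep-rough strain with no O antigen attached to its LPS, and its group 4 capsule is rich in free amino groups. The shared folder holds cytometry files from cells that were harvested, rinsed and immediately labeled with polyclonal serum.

Before I rank anything, I need to trust those intensities. These cells were labeled alive, and an untethered capsule can give a feeble, unsteady signal that way. The apparent winner might simply be the sample that lost least in the centrifuge. No multiplier will repair the files, so I need fresh cultures, fixed ahead of any rinsing.

I can see why someone would avoid formalin with so many amino groups around. Still, they are the likely handles for fastening the polymer to the cell, and a polyclonal serum can bind well afterward.

For each medium I will spin mid-log cells once at low speed and remove the broth carefully, as its amines would consume fixative. The pellet goes into 0.5% formalin in PBS at 2 × 10^7 cells/mL for a night of mixing at room temperature. Washing and labeling come next, and I will rank by mean fluorescence above the secondary-only tube.

The precedent is only one polymer. I will first check paired live and fixed samples for improved strength and repeatability, making sure that preimmune serum and a nonproducer stay negative.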